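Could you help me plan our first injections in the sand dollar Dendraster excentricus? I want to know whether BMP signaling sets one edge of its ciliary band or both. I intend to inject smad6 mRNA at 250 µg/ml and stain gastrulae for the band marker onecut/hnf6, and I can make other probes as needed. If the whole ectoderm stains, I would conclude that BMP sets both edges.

That conclusion requires showing that Nodal, the ventral signal, still works. In the urchin Paracentrotus lividus, smad6 mRNA expands the band only dorsally below about 180 µg/ml. Beyond about 220 µg/ml it also suppresses Nodal targets, and the whole ectoderm stains. I can't say whether sand dollars respond alike, but if so, you would mistake lost Nodal activity for a wider role of BMP. Choose your dose by staining and leave the urchin thresholds out of it.

First, make probes for a Nodal target and a BMP target, starting with chordin and msx. Find stages when uninjected embryos express them in clear domains. Try just after swimming blastula for chordin and mesenchyme blastula or later for msx.

Then stain injected embryos and their siblings for both, plus onecut/hnf6 at gastrula. Give chordin the most weight, since msx loss can reflect either pathway. If chordin diminishes, step the dose down. If neither gene responds, verify the mRNA or step up, and restain. Interpret the band's edges at a dose that abolishes msx with chordin undiminished.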